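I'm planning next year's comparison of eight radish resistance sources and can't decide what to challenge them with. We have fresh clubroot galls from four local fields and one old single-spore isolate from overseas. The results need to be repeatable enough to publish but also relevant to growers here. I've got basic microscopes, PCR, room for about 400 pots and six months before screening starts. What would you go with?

I'd use all four local populations separately, with the overseas isolate as a reference. The local material gives relevance, and one large frozen batch of each makes the work repeatable. Pooling them would hide differences between fields.

1. Freeze some original galls now, and confirm identity by microscopy and PCR. Routine PCR won't tell you the pathotype.
2. In the first two months, multiply each on a universally susceptible Chinese cabbage. This also checks that the old isolate is alive. Confirm that your licence covers it, and keep it contained.
3. Pool the galls within each source and freeze at minus 20°C in single-use portions, enough for the whole study plus spare.
4. Use months three to five to pathotype those batches on the Williams or European Clubroot Differential set. Pilot them on a susceptible radish too, since inoculum from other brassicas may barely gall radish.
5. Screen the eight sources plus that radish against five inocula in four blocks, with five plants per pot. That takes 180 pots, so two independent runs leave 40 for Chinese cabbage and uninoculated controls. Give each inoculum separate trays within each block, and analyse it as a split plot.
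6. Apply about 2 ml at ten million spores per ml to each week-old seedling. Grow at 20 to 25°C and pH 6 to 6.5, keep wet for two weeks, and score from 0 to 3 at six weeks.

Uniform local isolates would be better for later genetic mapping, but six months is tight for isolating, multiplying and typing them. If you want them, start now and raise several per field, each from one intact, washed, spore-filled root cell. Its spores are usually nearly uniform and infect far more reliably than a single spore. Release the cells with cellulase and pectolyase from fresh five-week galls grown on susceptible canola, as other material is unproven, and pick them under an inverted microscope. Check purity with SNP markers and then sequencing, including the overseas isolate, since single-spore stocks can be mixed too.

If two fields behave alike in the pilot, drop one and add replication. If the overseas isolate is dead, characterised local populations are still publishable.

Wash and inspect the lateral roots carefully, because normal radish swelling is easily mistaken for a club. Record individual plant scores as well, since radish accessions often segregate for resistance.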